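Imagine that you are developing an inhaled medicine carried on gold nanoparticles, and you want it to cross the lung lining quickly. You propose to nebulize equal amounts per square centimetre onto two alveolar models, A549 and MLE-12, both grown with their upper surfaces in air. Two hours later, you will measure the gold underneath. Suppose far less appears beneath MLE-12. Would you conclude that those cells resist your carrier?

First ask what the mist landed in. MLE-12 holds around 70 micrometres of liquid, and A549 fewer than ten. Deeper liquid dilutes your carrier and lengthens its journey. It likely accounts for MLE-12's slow start with 18-nanometre citrate gold, though your carrier needs its own test.

So, just before dosing, pipette the liquid off about ten spare inserts per line. Each microlitre per square centimetre is ten micrometres. Top up the shallow culture to match, and compare two-hour passage with and without that liquid. If passage slows, compare the lines at equal depth before blaming the cells.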